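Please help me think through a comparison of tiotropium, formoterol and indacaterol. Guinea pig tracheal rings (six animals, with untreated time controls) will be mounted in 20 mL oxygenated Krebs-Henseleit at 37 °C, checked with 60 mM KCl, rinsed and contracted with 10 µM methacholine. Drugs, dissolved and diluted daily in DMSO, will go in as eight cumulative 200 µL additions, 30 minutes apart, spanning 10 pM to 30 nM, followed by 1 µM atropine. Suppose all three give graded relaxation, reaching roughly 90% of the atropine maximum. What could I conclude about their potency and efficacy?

The first thing to add up is the solvent. Each 200 µL addition puts about 1% DMSO into the bath, and eight give 1.6 mL in 21.6 mL, or 7.4%. That is about 1 M, whereas organ bath work usually keeps DMSO to a few tenths of a percent or less. At several percent, DMSO itself depresses smooth muscle contraction, and here it rises with every dose. It could produce a substantial, graded relaxation in all three groups, which untreated time controls would not reveal. Atropine only sets the bottom of the scale, so it cannot tell you what caused the fall.

All three drugs can act within this range, so some relaxation is probably real. However, beta agonists face functional antagonism from 10 µM methacholine, and I would not expect indacaterol in particular to reverse it almost completely at 30 nM. Convergence near 90% fits a shared solvent contribution that hides real differences.

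Timing is a smaller concern. Tiotropium equilibrates slowly at low concentrations, so 30-minute steps will tend to underestimate its potency. That would make its EC50 specific to your schedule, but would not by itself invalidate the experiment.

As planned, you could conclude only that each drug plus accumulating DMSO relaxes the rings. You could not claim equal efficacy or trust the EC50 values or their ranking. Make concentrated stocks and dilute them in buffer, or use additions of about 2 µL, keeping cumulative DMSO at or below roughly 0.1%. Include rings receiving matched vehicle additions, and extend the concentration range wherever a plateau has not been reached. Running the original DMSO schedule alone would show the size of the artefact, but subtracting it would not reliably recover the drug curves, because the effects need not be additive.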